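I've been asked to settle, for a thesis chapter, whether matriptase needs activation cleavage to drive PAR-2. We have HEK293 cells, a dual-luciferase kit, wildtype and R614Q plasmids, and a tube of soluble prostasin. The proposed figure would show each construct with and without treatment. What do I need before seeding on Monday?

I need a plasmid for active prostasin with its membrane anchor intact. In these cells R614Q signals when that is coexpressed with HAI-1, whereas soluble prostasin stimulates wildtype and leaves R614Q silent. The proposed figure would wrongly suggest that cleavage is essential.

Per well of a 24-well plate, I'll transfect 100 ng each of prostasin, matriptase, HAI-1 and PAR-2, plus 50 ng of serum response element firefly reporter and 20 ng of Renilla. Controls, at constant HAI-1, will be S805A matriptase, S238A prostasin and each protease alone. That plate goes in the chapter.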